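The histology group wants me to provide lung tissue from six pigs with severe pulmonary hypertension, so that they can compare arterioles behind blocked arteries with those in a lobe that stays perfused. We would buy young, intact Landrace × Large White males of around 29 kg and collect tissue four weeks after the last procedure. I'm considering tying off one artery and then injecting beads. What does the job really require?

I need durable proximal blockage, high pressure and one open lobe. Long silk suture supplies all of that in these pigs, so ligation plus beads would add a thoracotomy I don't need. At four weeks, mean pulmonary pressure is roughly 50 mmHg and the spared lobe has thickened arterioles.

With each pig normocapnic on room air, I'll send 15 cm lengths of size 0 silk down a pulmonary artery sheath, one per saline flush. I expect 15–30 at each of three weekly visits, working left, right, left and keeping the right cranial lobe artery free. My successive cutoffs are mean pulmonary pressures above 40, 45 and 50 mmHg. A drop in cardiac output, a systemic mean under 60 mmHg or full angiographic occlusion ends the visit earlier.

The histologists should know that silk provokes a foreign-body reaction and that even the open lobe is inflamed, so its remodeling may reflect more than diverted flow.

Allowing for about a quarter dying during induction, I'll buy eight pigs and embolize them with silk only.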